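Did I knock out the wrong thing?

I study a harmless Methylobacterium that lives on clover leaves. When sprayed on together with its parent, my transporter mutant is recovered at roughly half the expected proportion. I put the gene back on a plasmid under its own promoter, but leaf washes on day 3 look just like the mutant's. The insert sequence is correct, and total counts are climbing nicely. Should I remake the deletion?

Run a longer competition first. Your population is still growing, and plasmid rescue can lag well behind a mild defect. With Pseudomonas effector mutants in bean, it can take about two weeks, even with the native promoter. That evidence is limited and may not transfer to your transporter, so check with your own time course.

From the parent's growth curve, pick harvests during rapid growth, at the start of the plateau and well into it. Commit to the last as your main endpoint. Compete the mutant and the complemented strain separately against the parent at 1:1, sampling both each time, with at least three replicates in each of three experiments. Add an empty-vector control and score plasmid retention.

Divide each recovered test/parent ratio by its input ratio, and analyze the logs with confidence intervals. An index significantly above that day's mutant value shows rescue, which is partial if below 1 and consistent with complete if indistinguishable from 1. Only dates when the mutant still lags can answer the question.

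If nothing changes late, test whether the construct burdens the parent, then try a chromosomal copy and an independent deletion.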